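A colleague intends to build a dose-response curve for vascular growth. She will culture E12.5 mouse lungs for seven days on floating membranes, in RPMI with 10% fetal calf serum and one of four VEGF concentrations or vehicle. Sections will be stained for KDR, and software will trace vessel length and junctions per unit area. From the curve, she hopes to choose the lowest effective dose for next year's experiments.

KDR does not keep its in vivo pattern in lungs cultured this way for a week, even in controls, and neither do the mesothelial markers WT1 and ALDH1A2. The size of the discrepancy is undetermined, since the support is photographic. Traced KDR signal may therefore misrepresent the vessels, and the chosen dose would inherit the error. EMCN still labels endothelium much as in vivo and is the better candidate.

Before the dose series, she should grow several independent vehicle explants for seven days. These should be processed with uncultured E14.5 lungs and uncultured lungs of similar total age, stained together for KDR, EMCN, WT1 and ALDH1A2, and scored blind. Poor E14.5 staining needs troubleshooting, whereas a change shared by the older lungs and explants points toward age. A marker qualifies only if it labels its expected structure in both control explants and uncultured lungs.

Is switching to EMCN guaranteed to work? No. It is expected to, but her own antibody still has to pass this check. She should run the pilot and, if EMCN passes, build the curve on it.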